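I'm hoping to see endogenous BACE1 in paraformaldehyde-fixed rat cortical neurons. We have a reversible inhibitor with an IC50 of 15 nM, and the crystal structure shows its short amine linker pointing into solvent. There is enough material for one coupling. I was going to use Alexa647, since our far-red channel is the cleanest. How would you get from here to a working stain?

A dye is about as large as your inhibitor and acts as part of the ligand, even on a solvent-exposed linker. Changing it can shift potency a hundredfold, so an Alexa647 conjugate may stain live overexpressing cells yet fail on fixed neurons.

Spend your one coupling on Alexa488, a sulfonated rhodamine. That preference rests on few compounds, so measure the conjugate's IC50 beside the parent's, with probe-only wells to catch dye signal in the readout. Confirm binding by fluorescence correlation spectroscopy, looking for slower diffusion when you add BACE1.

Estimate occupancy as c/(c + Kd), where c is free probe and IC50 is a rough stand-in for Kd. You want Kd well below your staining concentration.

Stain fixed, permeabilized neurons with 100 to 300 nM probe for 15 minutes at room temperature and pH 7.4, then titrate. Run unfixed neurons alongside, and if only those stain, try labeling before fixing. Accept the signal once it disappears both with 2 µM unlabeled inhibitor added first and in a knockout control.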